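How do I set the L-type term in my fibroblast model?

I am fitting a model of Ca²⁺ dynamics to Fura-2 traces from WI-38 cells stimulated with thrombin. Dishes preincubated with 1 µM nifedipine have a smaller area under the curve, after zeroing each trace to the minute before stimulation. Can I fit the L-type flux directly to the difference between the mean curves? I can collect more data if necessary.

That difference may contain no L-type flux at all. Nifedipine is capable of raising cytosolic Ca²⁺ in lung fibroblasts at your dose. Zeroing then removes the elevation and can shrink the area, and an earlier transient might have left less stored Ca²⁺ for thrombin to release. Your fit would assign both losses to a channel. Support for this drug effect is slim and its mechanism unsettled, so run two checks.

First, find out whether the term belongs in the model. Exchange about 50 mM NaCl for KCl, then verify responsiveness with thrombin. If only thrombin produces a signal, omit the term and investigate store-operated or TRP pathways.

Second, if depolarisation does admit Ca²⁺, film fresh dishes for two minutes without drug and right through five to ten minutes with it. Plot each ratio minus its pre-drug average beside vehicle controls.

An upward deflection makes your difference curve unusable. Subtracting a nifedipine-only curve will not rescue it, because the cells' state has changed. Constrain the term only with a blocker that does nothing alone and reduces both the potassium and thrombin signals.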